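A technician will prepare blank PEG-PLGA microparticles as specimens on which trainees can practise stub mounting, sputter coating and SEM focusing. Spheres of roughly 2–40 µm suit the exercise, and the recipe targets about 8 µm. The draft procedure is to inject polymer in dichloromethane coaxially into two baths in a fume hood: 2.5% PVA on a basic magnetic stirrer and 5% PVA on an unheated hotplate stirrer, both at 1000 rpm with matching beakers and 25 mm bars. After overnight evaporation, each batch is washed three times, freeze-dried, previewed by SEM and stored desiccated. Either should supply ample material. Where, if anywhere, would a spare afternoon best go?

Solvent-evaporation recipes were developed largely for drug delivery, where particle diameter affects loading and release. Their insistence on tightly controlled stirring and stabiliser concentration follows from that need for a reproducible size distribution. The same droplet physics applies here, but the requirement is much looser, since these blank particles only have to be recognisable spheres between about 2 and 40 µm.

The two baths may well give different sizes. The 5% PVA is more viscous and will tend to stabilise smaller droplets, and two stirrers set to 1000 rpm need not turn at exactly the same speed. Matching beakers and bars remove most geometric differences, however, and an 8 µm target leaves a fourfold margin below and a fivefold margin above. Changing the stirrer together with the PVA would confound a formulation comparison, but none is being attempted, and either batch alone should supply the class.

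The conditions needed to form solid spheres are also retained. The hotplate is unheated, so slight warmth from its motor is unlikely to boil the dichloromethane, and overnight stirring in a hood gives droplets this small ample time to harden. Residual PVA could leave films or bridges between particles, especially from the stronger bath, but three washes are a normal remedy, and a few clumps would not prevent mounting or focusing practice.

Routine coating and imaging settings are most forgiving on heat-tolerant specimens, whereas PEG-PLGA softens at modest temperatures and can deform under a concentrated beam. That is a real risk, but the planned SEM preview already takes the material through preparation and imaging, so it would expose serious damage, as well as poor size or fusion, before trainees encounter it. Desiccated storage limits hydrolysis afterwards.

Extra stirrer calibration, particle sizing or formulation work would therefore be unlikely to change what goes on the stubs. The technician should follow the draft as it stands and keep the spare afternoon for other work.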